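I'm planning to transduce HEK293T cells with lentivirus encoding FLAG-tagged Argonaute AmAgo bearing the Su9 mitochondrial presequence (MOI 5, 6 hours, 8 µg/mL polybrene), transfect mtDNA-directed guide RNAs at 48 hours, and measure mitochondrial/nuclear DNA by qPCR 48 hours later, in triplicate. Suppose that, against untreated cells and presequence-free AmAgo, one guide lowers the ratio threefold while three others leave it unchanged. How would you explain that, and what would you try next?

Your three inactive guides are useful controls here. Importing an abundant foreign protein could stress mitochondria and lower copy number without any cutting, but those cultures have the same Su9-AmAgo, viral dose, polybrene and transfection. General toxicity large enough to remove two thirds of the mtDNA would have appeared in them too, so it is a poor explanation.

The active RNA could instead have an effect of its own, such as silencing a nuclear gene needed for mtDNA maintenance. Provided your presequence-free cells received that same guide, this is also unlikely, because depletion then requires both the guide and mitochondrial targeting.

What remains open is whether AmAgo cuts or simply binds and obstructs replication. Linearized mtDNA is rapidly degraded, so cleavage readily explains the result. With cells doubling roughly daily, dilution alone could give at most about a fourfold fall in 48 hours, so threefold would require a prompt and nearly complete replication block. That is demanding, though more credible if your guide targets the control region.

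I would read this as guide-dependent mtDNA depletion by mitochondrial AmAgo, most likely through cleavage. One success in four is reasonable, since guides differ in loading and delivery, and Argonautes generally need their target strand to be unpaired. Check whether the successful guide matches a strand exposed in the D-loop region or during replication. Next, compare active and catalytically dead Su9-AmAgo at similar expression, alongside guide-only and scrambled controls, and tile more guides around that site on both strands. Loss of depletion with the dead enzyme would support cutting, which you could confirm by mapping DNA ends at early timepoints.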